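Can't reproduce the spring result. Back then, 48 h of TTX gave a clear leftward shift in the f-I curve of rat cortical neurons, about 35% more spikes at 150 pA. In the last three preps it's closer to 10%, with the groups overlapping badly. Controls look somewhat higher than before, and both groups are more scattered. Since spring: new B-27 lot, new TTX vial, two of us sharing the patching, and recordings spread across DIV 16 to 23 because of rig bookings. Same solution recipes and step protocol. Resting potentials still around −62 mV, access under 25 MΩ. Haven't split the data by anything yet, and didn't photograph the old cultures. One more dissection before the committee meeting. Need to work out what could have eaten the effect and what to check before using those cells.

My best bet is the DIV spread, since both baseline excitability and the TTX response change with age. Higher, more scattered controls mean weak TTX can't be the whole story.

1. I'll split the data by DIV first, comparing within preps and against the spring ages. If the effect returns at matched ages, I need tighter bookings.
2. Next I'll split by patcher and time since washout. Residual TTX suppresses early spiking, while long delays let the effect fade. I'll compare how soon we each start the steps, since sealing on or near a cell may mechanically raise its excitability for minutes. Full f-I curves will also show whether 150 pA now sits near the plateau.
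3. The B-27 lot or plating density could have reduced network activity, leaving controls already partly compensated. I'll check plating records and whether untreated cultures still burst.
4. I'll test the new TTX on a spare coverslip, using medium from a 48 h treated well. If spikes survive, I'll replace it.

For the last dissection, I'll match spring's density, book a two-day window at spring's age, and run both B-27 lots if any old stock remains. One person will patch blinded, interleaved sister coverslips with a fixed washout and a fixed wait of five to ten minutes after sealing, aiming for 12 to 15 cells per group. I'll photograph them too.

If the effect stays small, I'll show the committee every prep's effect size, spring included.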